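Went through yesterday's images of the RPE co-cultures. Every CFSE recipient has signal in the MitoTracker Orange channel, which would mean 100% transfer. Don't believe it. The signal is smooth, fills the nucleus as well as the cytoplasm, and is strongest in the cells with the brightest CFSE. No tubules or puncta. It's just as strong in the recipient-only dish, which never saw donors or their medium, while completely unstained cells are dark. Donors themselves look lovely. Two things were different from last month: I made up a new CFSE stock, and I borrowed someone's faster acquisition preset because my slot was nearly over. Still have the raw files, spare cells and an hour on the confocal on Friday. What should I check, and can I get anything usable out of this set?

This is almost certainly CFSE bleeding into the Orange channel. The signal fills the cell as CFSE does, tracks its brightness and appears without donors. The faster preset probably fires both lasers simultaneously or uses a wider detection window, and a brighter CFSE stock could be adding to it.

Before Friday, compare the raw metadata with last month's, looking at scan mode, emission windows, laser power and gain. Prepare unstained cells, CFSE-only recipients, Orange-only donors and a fresh co-culture. Include a small CFSE titration, such as 0.5, 1 and 2 µM alongside your usual concentration, and recheck the stock calculation.

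On Friday, start with CFSE-only cells under the borrowed preset and switch off the 488 nm laser while watching the Orange channel. If the signal disappears, you have your answer. Turn it back on and image both single-stain controls with exactly the settings used for the affected set. Then switch to sequential scanning, collecting roughly 500 to 540 nm with 488 excitation and 570 to 620 nm with 561 or 543 excitation. Switching by line keeps moving mitochondria aligned. Once CFSE-only cells look as dark as unstained cells in Orange, spend the remaining time on the co-culture. If signal persists, check that 488 is really off during the Orange scan and use less CFSE. CellTrace Violet is a good fallback.

The existing set may be salvageable if neither channel is saturated. After background subtraction, measure the Orange to CFSE ratio in your original recipient-only images, then subtract that fraction of the CFSE image from each Orange image. Check that separate recipient-only fields correct to about zero. Remaining puncta inside recipients are candidates for transfer, but faint ones will be lost in noise, so take your numbers from the repeat.

Include recipients given medium from stained donors too, because leaked MitoTracker can label their own mitochondria even once the optics are right. If it does, try resting washed donors in dye-free medium for about 24 hours to let loose dye escape, wash again before mixing, and repeat that control.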